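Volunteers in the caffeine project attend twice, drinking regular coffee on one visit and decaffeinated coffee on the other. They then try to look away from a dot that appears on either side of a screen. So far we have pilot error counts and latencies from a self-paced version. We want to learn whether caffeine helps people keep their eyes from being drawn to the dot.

1. Have volunteers move within 450 ms of fixation offset, with the dot following that offset by 0–350 ms. Urgency exposes capture, which peaks near 100 ms after the dot. Unhurried errors often come at 160–250 ms.
2. Keep the quickest responses, which establish chance.
3. Graph accuracy against dot-to-saccade time for each drink, comparing recovery to 75%. Totals would confuse altered speed with altered control.
4. Count lapses only where each curve levels off, since earlier errors include capture.
5. Confirm these timings by piloting, because published findings are mixed.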